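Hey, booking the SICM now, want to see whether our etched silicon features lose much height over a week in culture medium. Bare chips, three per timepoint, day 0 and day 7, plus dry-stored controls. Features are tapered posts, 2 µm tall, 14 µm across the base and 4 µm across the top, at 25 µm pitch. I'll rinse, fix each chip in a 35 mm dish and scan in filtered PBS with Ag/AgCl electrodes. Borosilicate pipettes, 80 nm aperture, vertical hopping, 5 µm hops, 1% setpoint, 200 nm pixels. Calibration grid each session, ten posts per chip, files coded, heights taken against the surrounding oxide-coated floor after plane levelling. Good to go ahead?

I'll start with whether the pipette can follow these posts. Each side rises 2 µm over 5 µm, a slope of about 22 degrees, so a slender vertical pipette should sense the surface at its tip before its wall touches anything. Each 200 nm step changes the height by only about 80 nm, and a 5 µm hop clears the whole post comfortably. The 4 µm top spans about twenty pixels, and the 11 µm gap between bases leaves plenty of floor for levelling.

Could surface charge masquerade as height? Silicon and oxide may charge differently, and medium can leave adsorbed protein. In PBS, however, charge is screened within roughly a nanometre, while a 1% setpoint holds an 80 nm aperture some tens of nanometres away. Any resulting offset, like a thin protein film, should be tiny beside a substantial loss from a 2 µm post. With no cells on the chips, I don't expect thick deposits.

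The reference surface matters most. Silicon can dissolve slowly in culture medium, and if the floor receded as fast as the tops, the posts could lose material while their height appeared unchanged. Here the floor is oxide-coated, and an oxide coating should generally dissolve much more slowly than exposed silicon, making it a reasonable reference. In any case, height above that floor is the quantity being asked about.

Comparing different chips brings in etch variation, which limits sensitivity to very small losses, but the day 0 and dry-stored chips will show that spread. The calibration grid covers scale changes between sessions, and a few hours in PBS should add little dissolution compared with a week in medium.

I would book it and go ahead as planned. I am fairly confident that the risk of missing a substantial height loss, or creating a false one, is low.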